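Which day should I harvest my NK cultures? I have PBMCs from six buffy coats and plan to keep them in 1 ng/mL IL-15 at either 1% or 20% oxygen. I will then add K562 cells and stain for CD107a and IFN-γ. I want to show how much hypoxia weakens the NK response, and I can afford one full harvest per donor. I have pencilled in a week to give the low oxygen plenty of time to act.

Harvest on day 3, and keep the PBMCs whole. Both responses should be lower in hypoxia then, whereas enriched NK cells may show little difference against K562.

A week works against you because the control changes too. Cells at 20% oxygen divide and lose cytokine output, while hypoxic cells barely divide and keep theirs. By day 7, expect similar CD107a and higher IFN-γ in hypoxia. Division probably explains the IFN-γ reversal, though it accounts less well for CD107a.

Run the five-hour challenge at each culture's own oxygen level. For each donor, subtract the unstimulated percentage of positive NK cells from the stimulated percentage, then divide the 1% result by the 20% result. Show both arms beside that ratio.

The evidence for this timing is limited, so try both days on spare cells from a few donors, adding a division dye before seeding. If the IFN-γ gap shrinks among cells with equal division counts, proliferation is implicated. Use day 7 for measuring target death, which remains reduced even when degranulation looks normal.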